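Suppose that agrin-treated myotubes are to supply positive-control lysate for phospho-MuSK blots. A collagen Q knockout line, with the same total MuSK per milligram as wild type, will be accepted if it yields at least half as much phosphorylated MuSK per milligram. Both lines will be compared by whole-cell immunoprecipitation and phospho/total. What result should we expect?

**Solution.** The measurement lumps receptors that meet ligand with others that never do, and lumping can conceal a large change in one group. Indeed, without collagen Q, less MuSK sits at the surface while phosphorylation per surface receptor rises, so the two changes nearly cancel.

That misleads only when a conclusion concerns how strongly accessible receptors respond. Here, acceptance rests on phosphorylated MuSK per milligram of lysate. A few strongly activated receptors supply it as well as many weakly activated ones, and because totals match, phospho/total compares exactly the quantity required.

Expect a value near wild type, although the evidence for that is limited. Run the ordinary immunoprecipitation, divide phosphotyrosine by precipitated MuSK, and accept the line if it reaches half the wild-type ratio.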